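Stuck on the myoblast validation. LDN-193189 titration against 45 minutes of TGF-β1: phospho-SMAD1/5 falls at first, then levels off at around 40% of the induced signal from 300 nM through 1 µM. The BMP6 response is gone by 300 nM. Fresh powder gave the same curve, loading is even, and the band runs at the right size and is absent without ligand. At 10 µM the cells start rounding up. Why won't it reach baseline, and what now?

LDN-193189 often only partly blocks TGF-β-induced phospho-SMAD1/5, possibly because inhibited ALK2 still presents SMAD1/5 to ALK5. Losing the BMP6 response shows that the drug is working. The rounding at 10 µM suggests off-target toxicity.

Combine 1 µM LDN-193189 with 0.125 to 0.25 µM SB-431542, since SMAD1/5 phosphorylation is more sensitive to ALK5 inhibition than SMAD2 phosphorylation is. These doses come from mammary cells, so titrate to the lowest SB-431542 dose that brings phospho-SMAD1/5 to baseline while sparing phospho-SMAD2. Include each drug alone and 10 µM SB-431542, which should block both signals. The plateau doesn't establish independence from BMP receptors, so test that by knocking down ALK2 and ALK3 together.

The other candidate is antibody cross-reaction with phospho-SMAD3, which runs just below and would also vanish with 10 µM SB-431542. Run a longer gel beside a BMP6 lane, and if doubt remains, see whether SMAD1/5 or SMAD3 knockdown removes the band.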